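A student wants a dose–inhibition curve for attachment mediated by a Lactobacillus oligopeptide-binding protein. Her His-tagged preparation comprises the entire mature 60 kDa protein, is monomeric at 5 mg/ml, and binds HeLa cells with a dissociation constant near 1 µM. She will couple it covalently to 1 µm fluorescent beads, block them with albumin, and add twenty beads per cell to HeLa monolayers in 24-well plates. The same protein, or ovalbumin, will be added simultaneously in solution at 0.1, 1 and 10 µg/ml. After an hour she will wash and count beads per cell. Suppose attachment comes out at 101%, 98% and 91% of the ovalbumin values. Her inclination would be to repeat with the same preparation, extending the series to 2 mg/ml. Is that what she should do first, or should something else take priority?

Let's first ask whether we should have seen inhibition. For a 60 kDa protein, 10 µg/ml is about 0.17 µM, so with a dissociation constant near 1 µM we would occupy only about 14% of the sites. A value of 91% is compatible with that, and also with no effect. Going to 2 mg/ml gives 33 µM and about 97% occupancy, so her proposed range makes sense.

Could the preparation be a poor competitor? It is complete, monomeric and binds cells, so we have little reason to suspect a missing domain or remake it. Beads bind through many contacts and may resist competition, but soluble protein added simultaneously should reach the cells before most beads do. We cannot blame avidity until we have tried a saturating dose.

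Now consider what we would actually pipette. Reaching 2 mg/ml from a 5 mg/ml stock makes 40% of the well contents stock solution, compared with 0.2% at her previous top dose. The ovalbumin wells would receive whatever ovalbumin was dissolved in. We haven't been told her storage buffer, but a His-tagged preparation may carry imidazole, high salt or glycerol, and even plain PBS would dilute the medium's calcium and magnesium. Any resulting loss of attachment would increase with dose and could pass for specific inhibition. Endotoxin might also accompany her protein, but HeLa cells generally respond weakly to it, so over one hour it is a lesser concern.

The buffer effect is only a risk, but it is cheap to remove, and I am fairly confident that doing so should come first. We should dialyse her existing protein and the ovalbumin against the same assay medium, then run the series to 2 mg/ml, using that medium to make up every well to the same volume.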